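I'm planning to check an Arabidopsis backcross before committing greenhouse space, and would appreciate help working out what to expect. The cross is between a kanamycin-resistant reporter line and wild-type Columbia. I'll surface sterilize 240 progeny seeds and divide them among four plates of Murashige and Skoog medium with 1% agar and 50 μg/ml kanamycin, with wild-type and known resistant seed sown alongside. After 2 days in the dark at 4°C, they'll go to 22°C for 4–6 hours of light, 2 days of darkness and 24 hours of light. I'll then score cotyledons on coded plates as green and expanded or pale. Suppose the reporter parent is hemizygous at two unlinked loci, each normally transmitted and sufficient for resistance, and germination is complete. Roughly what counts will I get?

Kanamycin inhibits plastid ribosomes, so a sensitive seedling cannot build working chloroplasts, although it can germinate and elongate on its seed reserves. Your schedule takes advantage of this. The first light period triggers germination, the two dark days produce etiolated seedlings with yellow cotyledons, and the final day of light tests whether they can green.

With selection this short, could sensitive seedlings green before the drug acts? They would need to develop chloroplasts before taking it up, but the first light pulse comes before germination, and by the final one they will have spent about four days on kanamycin, two of them growing. Resistant seedlings, meanwhile, begin greening within hours of illumination, so 24 hours is enough to separate the classes. The timing should not appreciably shift your counts, and the controls will show you what each class looks like.

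The numbers therefore follow from the genetics. A gamete from the reporter parent has a one-half chance of lacking each insertion, and because the loci are unlinked, a one-quarter chance of lacking both. Columbia contributes neither, so three quarters of the progeny will be resistant.

**Expect about 180 green, expanded seedlings and 60 pale ones**, or roughly 45 and 15 per plate. The sampling standard deviation of the total is about 7, so roughly 167 to 193 green seedlings would be unremarkable. That is easily distinguished from the 120 or so expected with a single locus.

When allocating greenhouse space, allow for about 60 of the green seedlings carrying only the first insertion, 60 only the second and 60 both.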